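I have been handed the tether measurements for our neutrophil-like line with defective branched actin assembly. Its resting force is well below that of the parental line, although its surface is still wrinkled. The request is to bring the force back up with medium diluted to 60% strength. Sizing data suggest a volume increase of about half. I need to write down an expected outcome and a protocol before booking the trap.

First I need the area demand: 1.5^(2/3) is about 1.3. That extra 30% is well within a neutrophil's roughly 100% reserve. Folds can apparently open at nearly constant tension, so I predict a force ratio around 1.0. A low baseline gives me no reason to expect more. Other labs' findings are mixed, so I must check both lines.

I will measure the same cells before and after dilution, include isotonic shams, and measure volume separately with matching timing and coating. I will collect enough pairs for the confidence interval to exclude a 15% force rise if none occurs. Arp2/3 inhibition in parental cells will test sensitivity. Brief spikes could still escape me.

Apparent tension is F²/(8π²κ), so at constant bending rigidity κ, I square the ratio of forces F.

If we need a real increase, I will try stronger dilutions and verify that cells stay intact. Even if swelling improves their behavior, I cannot call that restored tension unless the force moves.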